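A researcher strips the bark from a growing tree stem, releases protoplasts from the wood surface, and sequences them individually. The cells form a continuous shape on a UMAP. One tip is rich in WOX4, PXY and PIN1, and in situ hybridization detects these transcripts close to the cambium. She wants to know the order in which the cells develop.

**1. Do these observations justify starting the trajectory at that tip?**

No. Most cambial initials leave with the bark, so differentiating ray parenchyma may be the strongest remaining source of all three transcripts. Because rays pass through young xylem, they can also explain the hybridization signal. Starting there could run the ray lineage backward.

**2. What should she do before assigning direction?**

She should identify the endpoints by sequencing laser-microdissected rays, vessels and fibers, ideally from the same internode. She then correlates each cluster with each reference across the transcriptome and counts shared upregulated genes (adjusted P below 0.05, at least twofold enrichment). An identity is accepted where both measures agree. Finally, she follows each endpoint's genes backward through the other clusters, seeking separate ray and fusiform origins.

**3. How can she tell whether the problem affects her tree?**

Findings differ among laboratories, so it may not. She should look for photosynthesis genes in that tip and for probe signal along rays in tangential sections. Both together support putative ray parenchyma, with development running toward it. Ambiguous evidence calls for an open label and no arrows.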